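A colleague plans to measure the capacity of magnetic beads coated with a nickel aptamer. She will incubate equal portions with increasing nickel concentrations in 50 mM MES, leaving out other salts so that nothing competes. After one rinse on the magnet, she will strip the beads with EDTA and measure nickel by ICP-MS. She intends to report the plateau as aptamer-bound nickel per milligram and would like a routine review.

The plateau would count nickel held anywhere on the beads, so it cannot yet be assigned to the aptamer. With lead aptamers on Sepharose, this same buffer lets control DNA retain lead and fails to separate lead from cadmium and cobalt. Nickel on magnetic beads could behave similarly. I recommend choosing the medium before running the curve.

1. Prepare beads with poly-T of similar length and coverage. Include DNA-free beads to gauge what the support holds.

2. Screen MES alongside other media, including 5 mM MgCl₂ alone at pH 6.0. That medium works for lead on Sepharose, I suspect by covering sites that would otherwise take up almost any metal. It is only a candidate for nickel. Keep it free of other salts, since a mixed buffer can leave background binding even with magnesium present.

3. In each medium, condition the beads and load nickel with competitors such as cobalt, zinc and copper. Start with conditioning, sample and wash solutions at 4 °C. Watch copper, which binds both aptamer and control in the lead system.

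4. Wash five times, saving each supernatant. A single rinse may leave enough background to obscure the difference between beads.

5. Try three room-temperature elutions with 1 mM EDTA, pH 6.0, allowing seven minutes each. Check that the unbound, washed and eluted nickel add up to the input.

6. Select a medium in which the aptamer retains nickel, the control retains little and competitors wash out. Rejection of competitors is insufficient by itself, because a clean separation can coexist with binding to control DNA. If none qualifies, adjust the washes and screen again.

7. Run the full concentration series on aptamer and control beads in that medium, and subtract the control at each free nickel concentration.

She should order the control DNA now and report the plateau of the difference curve once a medium passes.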